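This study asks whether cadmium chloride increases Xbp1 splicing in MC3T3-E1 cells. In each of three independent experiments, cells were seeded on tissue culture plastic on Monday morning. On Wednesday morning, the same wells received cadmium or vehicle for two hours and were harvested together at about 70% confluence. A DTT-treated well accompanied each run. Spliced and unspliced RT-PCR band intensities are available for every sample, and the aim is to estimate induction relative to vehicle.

The analysis will use the vehicle wells as the resting baseline. That would be unsafe on the day of passaging, when attachment and spreading trigger splicing in this line, with or without trypsin, peaking near six hours and resolving by 24. These cultures had two days between seeding and treatment, so that response had ended and no correction or repeat is needed. We will calculate S/(S + U) from the spliced and unspliced intensities, compare cadmium with vehicle within each experiment, and report both groups' fractions and the fold change with its uncertainty.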